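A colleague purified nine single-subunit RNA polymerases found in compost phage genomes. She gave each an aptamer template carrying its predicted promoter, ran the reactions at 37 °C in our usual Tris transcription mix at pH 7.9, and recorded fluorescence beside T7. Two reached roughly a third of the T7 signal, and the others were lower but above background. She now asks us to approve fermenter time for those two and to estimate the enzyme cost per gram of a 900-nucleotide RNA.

Rerun all nine at pH 6.5 before booking the fermenter. Her mix was developed for T7, whereas polymerases mined from genomes can peak sharply in mild acid. Such an enzyme may look two to six times less productive than it is, which would distort both the shortlist and the cost estimate. Going down only to 7.0 can leave most of that gain unseen.

I would approve the request after the following work.

1. Check each promoter against a consensus of motifs upstream of several genes in the same phage. A fixed window before the capsid gene may cut it short.
2. Compare pH 6.5 and 7.5 at 37 °C, including T7, and add 6.0 and 8.0 if protein allows. Nothing about compost makes cooler reactions a priority.
3. Use 40 mM MES for 6.0–6.5 and HEPES for 7.0–8.0, since Tris buffers poorly below 7. Measure pH warm, with NTPs and magnesium added, and run both buffers at one shared pH to expose buffer effects.
4. Before rejecting a weak but active enzyme, titrate it from 6 to 9 in half units, going further if an endpoint wins. Then tune promoter, temperature and magnesium.
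5. Dilute all reactions into one neutral dye buffer, because the aptamer also responds to pH. Divide each candidate's best blank-subtracted reading by T7's best.
6. Make the 900-nucleotide RNA with the leaders, quantify it after purification, and run a denaturing gel. Multiply total mass by the full-length fraction. If double-stranded RNA matters, measure it too, with T7 at the same pH.

Calculate cost as the price of the enzyme used divided by the grams of full-length RNA obtained.

Acidic optima are documented for very few of these enzymes, so her original pair may still win. One more plate is a cheap way to find out.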